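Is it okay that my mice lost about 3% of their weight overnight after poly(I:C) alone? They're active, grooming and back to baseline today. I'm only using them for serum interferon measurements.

Yes, that's fine. A 3% overnight dip is a normal, mild response to poly(I:C), because the cytokine burst makes mice eat and drink less for a few hours. It comes to about 0.75 g in a 25 g mouse, which is close to ordinary daily variation. Since they're active, grooming and back to baseline, just record the weights and carry on at the same dose.

It won't compromise your interferon measurements either. Those depend much more on how you sample:

1. Bleed early. After i.p. or i.v. dosing, serum IFN-β usually peaks at around two to four hours, and IFN-α at a similar time or slightly later, so three to four hours suits both. Levels are often near baseline by the next day, so a low result from a bleed today wouldn't mean the injection failed.
2. Keep the interval the same for every mouse. Levels change quickly, so stagger injections to match your bleeding pace.
3. Let blood clot for about 30 minutes, spin at 2,000 g for ten minutes, and store the serum at −80 °C in single-use aliquots, since repeated thawing costs signal.

For future cohorts, weigh at the same time each day. You'd only need to involve the vet if weight kept falling, approached your protocol's limit, or came with persistent hunching or lethargy.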